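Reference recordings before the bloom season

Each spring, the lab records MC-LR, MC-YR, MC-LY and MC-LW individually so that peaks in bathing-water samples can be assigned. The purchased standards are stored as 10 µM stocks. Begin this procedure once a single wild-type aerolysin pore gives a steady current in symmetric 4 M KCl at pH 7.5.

1. Load cis with 50 nM MC-LR or MC-YR, but cap MC-LY and MC-LW at 25 nM. Efficient capture and long residence make customary micromolar loading excessive.

2. Apply 160 mV to the entire set, because the hydrophobic congeners vacate too slowly at 100 mV.

3. Examine the current before topping up a slow run. Surplus peptide creates two-tier blockades that often persist, lowering counts and masking identity.

4. If events step or hang, dilute and recheck the voltage. Otherwise, keep recording, because infrequent clean events are usable.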